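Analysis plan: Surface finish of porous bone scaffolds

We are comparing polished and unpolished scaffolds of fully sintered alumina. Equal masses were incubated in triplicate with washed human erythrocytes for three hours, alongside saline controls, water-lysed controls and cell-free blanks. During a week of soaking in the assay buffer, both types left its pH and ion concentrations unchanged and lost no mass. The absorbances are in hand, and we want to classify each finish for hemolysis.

A short incubation can understate lysis when a scaffold keeps dissolving or exchanging ions, and such materials need a 24-hour reading with its own controls. These scaffolds left the buffer unaltered for a week, so the standard three-hour endpoint is appropriate.

We will compute percent hemolysis from blank-corrected absorbances as 100 × (sample − negative)/(positive − negative) and give each finish's mean and standard deviation. Values below 2% will be classed as non-hemolytic, 2–5% as slightly hemolytic, and above 5% as hemolytic, with the incubation time stated.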